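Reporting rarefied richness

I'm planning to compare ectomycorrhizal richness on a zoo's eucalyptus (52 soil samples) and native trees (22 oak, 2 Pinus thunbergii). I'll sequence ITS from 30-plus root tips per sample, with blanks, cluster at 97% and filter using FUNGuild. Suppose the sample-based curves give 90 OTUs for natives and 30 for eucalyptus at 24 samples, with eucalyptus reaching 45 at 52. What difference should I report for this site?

Report about threefold higher richness on the native trees at this site: 90 versus 30 OTUs at 24 samples each, with confidence intervals from the curves.

Richness rises with sampling effort, so the comparison belongs at equal sample numbers. Give the eucalyptus total of 45 at 52 samples separately, noting that it is still only half the native count.

Pooling pine with oak could add host-specific fungi, but two samples are too few to explain a 60-OTU gap. Even if each contributed roughly ten unique OTUs, the oaks would retain about 70, against just under 30 for eucalyptus at matching effort. Simply describe the native group as 22 oak and two pine samples.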